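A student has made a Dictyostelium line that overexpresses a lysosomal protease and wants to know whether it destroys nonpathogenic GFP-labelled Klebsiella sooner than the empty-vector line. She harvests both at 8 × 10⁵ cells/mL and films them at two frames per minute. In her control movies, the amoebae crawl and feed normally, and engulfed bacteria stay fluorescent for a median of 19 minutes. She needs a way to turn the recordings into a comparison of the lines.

Each destruction time is the gap between two scored frames, so a speed-up is easy to see only when it removes more time than scoring blurs. If the control median is m, the fractional shortening is f, and the frame interval is Δ, the shift is f × m / Δ frames.

Trouble arises when controls finish in 3–5 minutes, as sparse Dictyostelium cultures can. Shortening four minutes by a fifth removes fewer than two frames, and it then pays to slow the baseline by growing both lines denser. Her control, however, takes 19 minutes. The same improvement would remove nearly eight frames. She has ample room and should keep her present harvest density.

The remaining steps follow from how the observations arise.

1. Density can affect destruction, so she matches it between lines. With doubling time d and growth time t, she seeds each at 8 × 10⁵/mL divided by 2^(t/d).

2. Individual meals must be traceable. She washes amoebae and bacteria in pH 6 phosphate buffer with 100 mM sorbitol and uses about one amoeba for every three settled bacteria.

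3. Defocusing mimics destruction, so she collects five planes 3 µm apart every 30 seconds for two hours.

4. Cultures vary between days, so she runs the lines together, aiming for eight independent experiments with about 30 bacteria per line in each.

5. Some tracks end before fluorescence does. She censors these in Kaplan–Meier curves timed from engulfment.

6. The area under a curve from 0 to 75 minutes is the mean fluorescent lifetime within that window. Thus 100 × control area / test area exceeds 100 when the protease line is faster. Each experiment supplies one replicate value.

She then verifies that the control remained near its usual pace, that differences are unrelated to harvest counts, and that both lines have similar phagocytosis and macropinocytosis rates. The comparison can be read as it stands.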